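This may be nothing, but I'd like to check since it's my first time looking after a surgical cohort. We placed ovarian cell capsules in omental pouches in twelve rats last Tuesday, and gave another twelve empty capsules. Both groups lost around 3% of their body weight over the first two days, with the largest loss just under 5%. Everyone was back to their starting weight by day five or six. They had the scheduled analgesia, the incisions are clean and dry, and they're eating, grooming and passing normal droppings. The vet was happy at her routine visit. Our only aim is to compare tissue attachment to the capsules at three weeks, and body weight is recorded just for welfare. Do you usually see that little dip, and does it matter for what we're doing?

Yes, that little dip is normal after abdominal surgery in rats, and it shouldn't matter for your attachment comparison. They eat and drink less for a day or two after anesthesia and a laparotomy, so much of the loss is gut contents and water. Some analgesics, particularly buprenorphine, also reduce appetite.

A loss of around 3%, with none reaching 5% and everyone back to baseline within a week, is a good recovery. Clean incisions, normal behavior and a happy vet all agree with that. Both groups followed the same course, too, so there is no sign that the cells made recovery harder. You don't need extra tests, exclusions or an adjustment for weight in the analysis.

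From here, I'd do the following:

1. Continue the weighing and wound checks in your protocol, and remove any skin clips or nonabsorbable sutures on schedule, usually at 7 to 14 days. As with any cohort, call the vet if a rat starts losing weight again or seems unwell.
2. Settle your attachment score before the first retrieval. A simple scale works, such as 0 for free capsules, 1 for those released by gentle rinsing, 2 for those needing blunt dissection and 3 for those needing cutting.
3. Code the animals so the scorer doesn't know the group, and mix the groups across the retrieval session. Summarize the scores per rat, since your sample size is twelve per group however many capsules you recover.
4. Photograph each pouch in place before handling it. If you want histology, fix a portion with the capsules and omentum still together, because pulling them apart destroys the interface you want to see.

For your records, it is enough to say that both groups had transient postoperative weight loss of under 5%, which resolved by day six. Your first cohort is doing well, so carry on to three weeks as planned.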